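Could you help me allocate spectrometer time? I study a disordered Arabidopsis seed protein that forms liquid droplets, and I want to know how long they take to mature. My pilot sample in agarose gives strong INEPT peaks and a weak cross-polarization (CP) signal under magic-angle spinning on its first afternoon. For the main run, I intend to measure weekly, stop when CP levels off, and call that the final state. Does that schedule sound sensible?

Book sessions beyond the CP plateau, out to ten weeks or so. The rigid signal can settle while INEPT keeps growing and sharpening, probably because the protein that is still liquid tumbles progressively faster. Your stopping rule would miss that stage.

Add early measurements too, since your pilot suggests solid forms within hours. Collect both spectra straight after packing and several times daily for two days. Fit the two slopes independently, and let the longer INEPT curve dip and then climb. Treat changes of around 10% between visits cautiously.

At each visit, measure linewidths and the proton and carbon transverse relaxation times, T2H and T2C. Divide the INEPT area by exp(−tH/T2H − tC/T2C), using your total proton and carbon transfer delays for tH and tC. If the gain disappears, faster motion can explain it without extra liquid protein.

Age spare samples alongside, check their supernatants on gels for fragments or increasing intact protein, and confirm that droplets survive. Other groups have had mixed results, so test this on your pilot before committing every booking.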